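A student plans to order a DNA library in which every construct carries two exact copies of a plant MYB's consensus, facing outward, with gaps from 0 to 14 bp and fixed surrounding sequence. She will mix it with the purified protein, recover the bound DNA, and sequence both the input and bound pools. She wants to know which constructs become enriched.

Question 1. When can counting consensus pairs give a misleading picture of MYB dimers?

Answer. It can mislead when the DNA contains bound sites that differ from the strings being counted. In vitro, two AtMYB2 molecules facing outward 0–1 bp apart prefer a site with one half unlike the monomer motif. In genomic peaks, a consensus search overlooks that site, so a matrix learned over the entire dimer is needed.

Question 2. Could the student's count overlook constructs for that reason?

Answer. No. Every construct contains two exact consensus copies by design, including those with the shortest gaps. Counting the pairs therefore identifies every library member. A low value at 1 bp would correctly show that this particular construct is poorly recovered, and her question is about these constructs.

Question 3. How should she analyze the reads?

Answer. She should assign each read to a construct by its consensus pair and gap. She should then divide each construct's fraction of bound reads by its fraction of input reads, and rank the constructs by that ratio.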